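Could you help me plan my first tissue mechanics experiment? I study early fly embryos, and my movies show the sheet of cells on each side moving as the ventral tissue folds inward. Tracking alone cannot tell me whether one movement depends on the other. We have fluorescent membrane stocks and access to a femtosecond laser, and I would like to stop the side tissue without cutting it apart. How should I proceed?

You can use the laser to fasten the epithelium to the vitelline membrane, which stays still around it.

Spend your first session learning to find the plane where those two meet. Anchors made there persist through mesoderm invagination. The cytoplasm just underneath is a tempting target, but going 2–5 μm too deep buys only a delay before the tissue detaches and moves on.

Next, set up a 1,030 nm, 50 MHz beam filling a 1.1 NA water objective, with about 200 mW at the back aperture and 40 ms exposures. Other optics will need their own calibration. Run a mid-lateral row along each side, parallel to the long axis, continually returning the focus to the interface.

Keep filming for the full duration of invagination. A brief pilot flatters weak anchors because the sides start moving late. Use kymographs across both rows to spot ventral slippage, and end the constrained analysis there. Two intact rows should leave apical constriction working but prevent internalization.

Failure rates haven't been measured, so confirm attachment each time, and troubleshoot depth first.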